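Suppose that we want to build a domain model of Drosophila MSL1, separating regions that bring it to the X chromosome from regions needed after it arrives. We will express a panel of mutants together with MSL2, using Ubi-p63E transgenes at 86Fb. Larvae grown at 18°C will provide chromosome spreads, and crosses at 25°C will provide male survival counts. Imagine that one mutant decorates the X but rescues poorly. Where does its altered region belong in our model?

Most people would first put the two results side by side and assign that region to a step after targeting. In doing so, they assume that the animals in both assays had comparable amounts of protein. If challenged, they might add that cooling should only lower expression, as it does with GAL4/UAS.

But consider adult msl-1-null females making wild-type MSL1 and MSL2-FLAG from this very promoter and site. They have more of both proteins at 18°C than at 25°C. Whether that extends to larvae, males or mutants is unsettled, so we have to measure our own material.

Why does it matter for a domain model? Dosage can change the phenotype. In null males, exchanging one of two MSL1(GS) copies for an MSL2 transgene partly restores viability.

Here is the procedure. First, give every mutant a wild-type control with the same copy number and rearing temperature. Second, take a single cross and raise some of its offspring at each temperature. Third, collect the tissue you actually assay, matched for sex and stage. For spreads, that means third-instar salivary glands. Fourth, load both extracts on one gel in twofold steps, use total protein to control loading, and probe for MSL1 and its partners, including MSL2. Fifth, if you see a difference, rear a fresh set and confirm it.

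Now you can choose. If the amounts are similar, the customary two-temperature arrangement needs no correction for dosage. If they differ, whichever is higher, the first thing to try is doing localization and survival at one temperature, for instance by making the spreads at 25°C. In that case, assign the region a role after targeting only once good binding and poor rescue appear at the same temperature.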